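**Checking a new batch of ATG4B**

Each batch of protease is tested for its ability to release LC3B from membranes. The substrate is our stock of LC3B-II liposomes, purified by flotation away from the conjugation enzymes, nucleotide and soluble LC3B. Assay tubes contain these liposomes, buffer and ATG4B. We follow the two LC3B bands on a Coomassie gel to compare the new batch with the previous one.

A fast band can overstate lipidation when ATG7 and ATP are present, because they generate soluble AMPylated LC3B that may run with LC3B-II. Such mixtures need their liposomes pelleted before analysis. Here, flotation has already removed soluble LC3B, and nothing in the assay can make more intermediate. Read the band shift directly from whole samples.

1. Dispense equal amounts of substrate for the new batch, the previous batch and a buffer-only control. The control shows whether the substrate is stable without protease.
2. Add the two batches at the same concentration and incubate them together, so that differences reflect enzyme activity.
3. Take aliquots at the start and at several later times, and heat them immediately in sample buffer to stop cleavage.
4. Run the gel and measure background-subtracted bands within the stain's linear range, since saturation distorts ratios.
5. Calculate the percentage still lipidated as 100 × fast band / (fast band + slow band). Using a ratio within each lane compensates for small loading differences.
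6. Compare the early rates of loss, because even a weak batch may eventually finish the reaction.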